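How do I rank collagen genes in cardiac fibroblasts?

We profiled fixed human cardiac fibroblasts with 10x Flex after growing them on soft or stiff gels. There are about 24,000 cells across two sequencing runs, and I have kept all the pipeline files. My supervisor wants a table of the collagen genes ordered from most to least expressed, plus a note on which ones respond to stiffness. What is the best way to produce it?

Most people would normalize the gene matrix and sort by mean expression. That matrix is usually adequate for your stiffness question, because constant probe efficiency largely cancels when a gene is compared with itself.

The ranking is more fragile. Flex adds up about three probe pairs per gene, and their yields can be over a hundredfold apart. Usually one or two carry the gene. A collagen with one productive probe could therefore read about threefold lower than an equally abundant collagen with three. Look at the individual probes before you rank anything.

1. Load the raw probe-by-barcode matrix and restrict it to barcodes called as cells.
2. Combine the soft and stiff samples so that neither drives selection. Find each probe's mean over all cells, counting the zeros.
3. Within each gene, compute r = probe mean / largest probe mean. Distrust these ratios for barely detected collagens.
4. Plot r and remove probes under 0.2. That threshold is a rule of thumb, so repeat with 0.1 and 0.3.
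5. Count the survivors. Losing roughly a third would be unsurprising, but do not aim for that figure. Apply one shared list to both runs, since separate lists can create a batch effect.
6. In every cell, compute gene value = sum of retained probe counts / number of retained probes. Dividing by all designed probes would preserve the bias. Normalize afterward.
7. For your leading collagens, confirm that the strongest probe appears in the expected cells, as it could be off-target. Check also that no discarded probe is informative in a rare subpopulation.

Now compare this ranking with the one from default sums, and flag genes whose order changes. There is no demonstration that filtering and averaging is more accurate, and neither version measures absolute abundance. The averages are fractional, so keep the sums if your stiffness test requires integers.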